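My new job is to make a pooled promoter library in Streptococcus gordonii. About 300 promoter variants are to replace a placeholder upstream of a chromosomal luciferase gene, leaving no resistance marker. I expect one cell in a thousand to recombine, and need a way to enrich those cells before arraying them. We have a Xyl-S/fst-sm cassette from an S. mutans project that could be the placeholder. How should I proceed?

The convenient option has credentials from only one host, and it isn't mine. Any circuit that holds a toxic product just below harm until it is induced may be set wrongly for another species, however closely related.

For a library, the strength of that circuit sets the composition of the whole pool. With thousandfold selection, about half my colonies would be recombinants. Without selection, only one in a thousand would be, and I might read plate after plate of parental wells as inactive promoters.

Either outcome is possible with a tube labelled Xyl-S/fst-sm. With XylR(A7T), S. gordonii counts should drop about a thousandfold on xylose. With XylR(A7S), they barely move, though S. mutans responds equally to both. I couldn't have deduced that from the sequences, and differing repressor stringency is only a suggested explanation.

I'll sequence what we have, obtain A7T if necessary, and compare the two upstream of luciferase in our own strain. Several clones of each will go onto plates with and without 1% xylose. I'll commit the library DNA only to a healthy clone showing at least a 1,000-fold difference. Even then, I'll array twice as many colonies as I need recombinants, and check them for marker loss.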